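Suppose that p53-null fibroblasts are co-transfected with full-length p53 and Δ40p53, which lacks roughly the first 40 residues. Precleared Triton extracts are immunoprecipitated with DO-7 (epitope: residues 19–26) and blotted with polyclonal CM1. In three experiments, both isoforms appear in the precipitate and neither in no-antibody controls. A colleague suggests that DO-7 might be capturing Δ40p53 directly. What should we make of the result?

The obvious reading is that Δ40p53 associates with full-length p53 and comes down with it. This makes structural sense, because both isoforms retain the C-terminal tetramerisation domain.

Direct capture would undo that reading, but DO-7 would need a binding site on the short isoform. Its epitope, residues 19–26, lies entirely within the missing region, so the suggestion requires a second, unrelated site that there is no reason to expect. CM1 detects both isoforms on the blot because it recognises many parts of the protein, and it plays no part in the capture. The empty no-antibody controls also argue against either isoform simply sticking to the beads. If Δ40p53 were expressed alone in these p53-null cells, it should stay in the supernatant.

The original interpretation holds. DO-7 captures full-length p53, and Δ40p53 is reproducibly recovered because the two are in a complex, most likely as mixed tetramers.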